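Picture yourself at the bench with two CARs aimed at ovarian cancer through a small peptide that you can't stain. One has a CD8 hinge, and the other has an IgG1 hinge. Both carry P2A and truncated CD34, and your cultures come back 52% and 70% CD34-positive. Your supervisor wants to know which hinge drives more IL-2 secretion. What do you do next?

Most of you said to normalize to CD34. But which protein did you measure? Cells can display plenty of marker with hardly any CAR, and that can affect just one of two nearly identical constructs. Your apparent hinge effect would really be missing receptor.

So first do a western against the CD3ζ tail, with untransduced cells alongside. Natural zeta sits near 16 kilodaltons, and your CAR is the extra band higher up. Divide that band by the loading control, then by the CD34-positive fraction. If the constructs look comparable, normalize. If one is nearly blank, fix its expression before judging its hinge.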